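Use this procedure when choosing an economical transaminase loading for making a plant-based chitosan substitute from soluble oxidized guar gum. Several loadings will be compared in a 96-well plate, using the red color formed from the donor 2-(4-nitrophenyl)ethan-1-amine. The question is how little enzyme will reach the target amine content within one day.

1. Apply clear adhesive film and shake the plate inverted, because this deposits the red precipitate on the film as a transparent layer.
2. Take every 440 nm reading upright through that film. Resuspending and resealing would lose the deposit.
3. Calibrate with blanks and completely reacted pyruvate at 0.1–1.0 mM, where the response is nearly linear.
4. Watch for gelling, which leaves some color off the film and can make a sufficient loading look inadequate.
5. Verify gelled or low-yield samples by direct analysis, then adopt the smallest loading that meets the target.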